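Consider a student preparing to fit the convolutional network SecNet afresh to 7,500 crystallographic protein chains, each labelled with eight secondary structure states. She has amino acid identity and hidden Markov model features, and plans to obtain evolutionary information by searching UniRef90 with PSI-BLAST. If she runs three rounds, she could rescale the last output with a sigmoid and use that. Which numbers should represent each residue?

Begin with an alignment of the query's relatives. Let q(i,a) be the estimated probability of amino acid a at position i, after sequence weighting and pseudocounts, and let p(a) be its background frequency. Apart from scaling and rounding, the profile score is

S(i,a) = log[q(i,a)/p(a)].

Round 1's hits give S₁. Searching with S₁ gives the hits for S₂, and searching with S₂ gives those for S₃. Nothing in this recursion uses structural labels, so nothing guarantees that S₃ predicts them best.

Now define the 40-number input

X(i) = [S₁(i, all 20), S₂(i, all 20)].

A network given X can weight either profile or their difference, whereas keeping only the last profile removes that choice. The algebra does not fix the benefit, but in SecNet X beats S₃ by nearly two percentage points. One possible cause is that later searches admit misaligned or structurally different sequences. The sigmoid, 1/(1 + exp(−S)), adds no information, and in SecNet it lowers accuracy by about half a point.

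To construct X, run `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` with `-out_ascii_pssm`. An inclusion E-value of 0.001 will do. Avoid a 15-hit cap, verify that both profiles are written, and repeat the last profile if the search converges early. Concatenate the raw log-odds blocks, since the percentage blocks leave SecNet two to three points worse off. Then append the other features.

Other laboratories' results point in more than one direction, so the student should measure the difference herself. On a subset, she should save three rounds and train on S₁, S₃ and X, both raw and transformed, with a few seeds. For each comparison, she calculates

D = candidate accuracy − sigmoid S₃ accuracy

on shared validation proteins. Resampling those proteins in paired fashion gives an interval for D, and an interval too wide to decide calls for more proteins. Final accuracy belongs to a separate test set below 25% identity to training and validation chains.

She should take the candidate when D is clearly positive, sigmoid S₃ when it is clearly negative, and the cheaper input when they tie.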